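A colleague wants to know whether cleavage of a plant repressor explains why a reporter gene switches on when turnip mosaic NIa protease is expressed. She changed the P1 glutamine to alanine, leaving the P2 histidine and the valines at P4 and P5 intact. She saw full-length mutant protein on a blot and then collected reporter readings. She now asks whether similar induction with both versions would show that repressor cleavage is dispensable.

That conclusion requires an uncut mutant, and a full-length band can survive partial cleavage. Her alanine may have created a site one residue upstream, serving as P1′ while the old P5 valine serves as P4. She should replace both P2 and P1 with alanine and recheck the neighboring registers. Because support for this fix is limited to one protein, she should test all three versions, tagged at both ends, against active and inactive protease. The reporter comparison can answer her question only with a mutant that gives no detectable fragments.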